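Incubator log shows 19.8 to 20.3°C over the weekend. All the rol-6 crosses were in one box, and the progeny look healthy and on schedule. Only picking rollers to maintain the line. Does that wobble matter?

No, that wobble doesn't matter. A range of 19.8 to 20.3°C is normal cycling for an incubator set to 20°C, and the agar inside a box will have varied even less than the air around the probe. Half a degree won't affect your ability to pick rollers, and healthy progeny arriving on schedule confirm that the worms had an ordinary weekend.

Carry on as usual, moving five to ten clear rollers to a fresh plate every three or four days. L4s and young adults are the best ones to pick, since rolling is hard to see in the youngest larvae. If the marker is on an extrachromosomal array, you'll see nonrollers every generation through normal array loss, so don't read those as a temperature effect. There's no need to repeat the crosses or adjust the incubator.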